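When does "no different from control" conceal a real effect? Consider mice given brain illumination during a maze test. Even animals whose neurons cannot respond to light may stop favouring the unexplored arm, possibly because the flashes distract them. With controls already at chance, impaired memory cannot show.

Or consider a fluorescent probe of mechanical tension. Its control is cut short so that it cannot be stretched, yet may read as more stretched than the complete probe, perhaps through altered folding. Real tension vanishes on subtraction. Each reference has already travelled the way that the test was expected to go.

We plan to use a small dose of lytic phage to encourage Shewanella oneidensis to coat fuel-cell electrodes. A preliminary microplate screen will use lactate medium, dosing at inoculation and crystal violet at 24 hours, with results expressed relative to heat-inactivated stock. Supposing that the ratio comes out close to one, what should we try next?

Match the parts before changing the dose.

| Case | Reference | What is missing | What remains |
|---|---|---|---|
| Maze | Illuminated control mouse | Light-sensitive protein | Visible flashes |
| Probe | Shortened version | One anchor | An altered molecule |
| Biofilm | Heated stock | Infectivity | Heated particles and debris |

A ratio of one could mean that neither stock helps or that both do. Assuming the former might cost us a useful coating method.

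The cases share only their logic, but heat-inactivated phage stock can increase Shewanella biofilm, for reasons still unknown. Because the evidence from different laboratories is mixed, the next experiment should test this. Repeat the screen with 10 µL of live stock, equally diluted heated stock or plain medium per 200 µL culture. Subtract blanks and divide each stock's mean by the medium mean, treating them as two treatments. If the old baseline was hiding stimulation, both ratios should exceed one.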